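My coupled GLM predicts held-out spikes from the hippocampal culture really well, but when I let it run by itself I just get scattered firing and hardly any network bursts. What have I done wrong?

Probably nothing. Held-out prediction uses the real spike history, so a GLM can score well by following bursts that it can't start itself.

First feed recorded history through your simulator. If its rates differ from the fitting code's, fix the bin width, lags or coupling orientation.

If you used an exponential output or Poisson counts, refit with both a sigmoid (fitting its ceiling) and negative binomial counts (shape about five times the median electrode's mean count per bin). Saturation permits strong excitation, while the extra noise seems to help end bursts. Changing only the sampler is unlikely to help, since the couplings must change.

This may not suit every culture, so check by running freely. If bursts stay rare, start from a real burst onset.

- If the burst completes, ignition is missing. Add a shared latent input or a switching burst state.
- If it fizzles, recurrent excitation is too weak. Relax the coupling penalty and add a nonlinear population history term, with slow adaptation to prevent runaway.

Choose between fits on simulated burst rate, duration and spacing. If nothing works, try an integrate-and-fire network with synaptic depression.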